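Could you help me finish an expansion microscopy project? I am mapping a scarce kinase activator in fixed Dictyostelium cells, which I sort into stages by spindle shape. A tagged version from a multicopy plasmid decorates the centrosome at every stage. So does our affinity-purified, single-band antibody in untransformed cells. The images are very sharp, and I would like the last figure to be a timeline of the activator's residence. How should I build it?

Build the timeline from movies of a knock-in. Expansion improves resolution, but it cannot tell you why a label is present. Overexpression can make a visitor look permanent, while an antibody can bind a permanent component hidden in the same blot band. Because these errors point the same way, your matching images leave timing unresolved.

1. Flank codon-optimized mNeonGreen and a resistance cassette with the last 500–700 coding base pairs, minus the stop codon, and 500–700 downstream base pairs. Give the fusion no added promoter. Linearize, transform and verify replacement by genomic PCR.
2. If it is faint, keep expression native and use two mNeonGreen copies with a flexible linker. Vary their codons to limit recombination.
3. Compare growth, development and mitotic duration with the parent, since normal growth can conceal slow early mitosis.
4. Coexpress red tubulin. Take interphase microtubule breakdown as zero and spindle elongation as anaphase onset.
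5. Keep log-phase cells overnight in low-fluorescence medium, then refresh it with 2 mg/mL ascorbic acid. On a spinning disk, take about ten slices, 0.3 µm apart, every 15 seconds. Follow random fields for a couple of hours to catch arrival before mitosis.
6. Record each appearance and disappearance time t, anaphase onset A and cytokinesis C. Use t/A for events before anaphase and (t−A)/(C−A) for later ones. Negative values precede mitosis. Give means, standard deviations and cell numbers.
7. Check that the share of positive unsynchronized cells roughly equals the share of the cycle occupied.

Where the results conflict, prefer the healthy knock-in. Label its dark stages "not detectable," because faint pools can be missed and tags can affect targeting. Cross-reaction is only a plausible explanation, so stain null or depleted cells, if feasible, before blaming the antibody.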